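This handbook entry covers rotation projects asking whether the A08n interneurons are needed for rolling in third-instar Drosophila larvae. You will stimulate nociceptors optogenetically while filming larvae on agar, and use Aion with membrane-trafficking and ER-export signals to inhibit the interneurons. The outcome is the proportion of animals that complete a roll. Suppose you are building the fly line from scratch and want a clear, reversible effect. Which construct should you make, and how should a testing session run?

1. **Build the line with 5×UAS.** Insert Aion-ts-mScarlet-ER at attP2 using pUAST-AttB. This is the most important choice. The stronger 20×UAS version looks attractive, but it impairs nociceptive behaviour in larvae that have yet to receive activating light. Our rule rests on one behavioural readout in A08n, where 5×UAS is enough for inhibition by blue light. The cause of the defect is unresolved, but lower expression should help whether it is dark conductance, cell stress or stray light.

2. **Breed matched controls.** They should carry the same drivers and nociceptor activator, and lack only the Aion transgene. They show how much rolling is normal under your conditions.

3. **Rear both genotypes alike.** Keep them in darkness at 25 °C and give them yeast paste containing 5 mM all-trans-retinal, which supplies the opsins' chromophore. Handle them under dim red light to limit accidental opening of Aion.

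4. **Record the baseline first.** Stimulate the nociceptors and film the response before any activating light. A low score taken only after illumination cannot tell you when the deficit began.

5. **Activate and retest.** Begin with 460 nm light at 0.08 mW/cm² for 30 s, then repeat the same stimulus. This measures what inhibition removes from the starting response.

6. **Reset and test once more.** Begin with 595 nm light at 7 mW/cm². Recovery helps to distinguish reversible inhibition from fatigue. Allow 30 s of darkness between steps throughout the session, so that timing is consistent.

7. **Score coded films.** Partial rolls call for judgement, so the scorer must be blind to genotype and trial.

8. **Read the baselines before the rest.** If Aion larvae start below the controls, try reducing expression before changing anything else. Expect the 5×UAS line to start near them, and in that case report its rolling before activation, after activation and after reset.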